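Tissue-specific rescue is meant to reveal where a gene acts: restore it in one cell and see whether the defect disappears. In nematodes, the pgp-12 promoter is used to target the excretory cell. However, it is also active elsewhere in the embryo, so rescue seen at hatching could come from other tissues.

Making more independent lines cannot resolve this, because all share the promoter. Whenever a selecting tool reaches beyond its supposed target, replication repeats the ambiguity.

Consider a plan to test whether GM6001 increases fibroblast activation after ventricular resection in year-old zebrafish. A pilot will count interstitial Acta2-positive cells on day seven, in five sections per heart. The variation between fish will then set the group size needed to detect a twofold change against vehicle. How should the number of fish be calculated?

The calculation assumes that one label, validated in other animals, selects the intended cells. Like the worm lines, all the fish would share any mistake in that assumption. Acta2 corresponds to the promoter, and the other embryonic tissues correspond to the Acta2-positive cells that accumulate under GM6001, which lack a col1a2 fibroblast reporter. Larger groups would merely add confidence to a false claim of fibroblast conversion.

Cleaning up the count is insufficient, because fibroblasts in regenerating zebrafish hearts activate without detectably inducing acta2. The endpoint must change, and renaming it "myofibroblast-like cells" changes nothing. Run the pilot in col1a2 reporter fish, excluding fli1a-positive endocardium, and include uninjured hearts. Measure fibroblast abundance and postnb and fn1a/b expression within fibroblasts at three and seven days. Choose one of these as the primary outcome, and calculate group size from its variation between fish.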